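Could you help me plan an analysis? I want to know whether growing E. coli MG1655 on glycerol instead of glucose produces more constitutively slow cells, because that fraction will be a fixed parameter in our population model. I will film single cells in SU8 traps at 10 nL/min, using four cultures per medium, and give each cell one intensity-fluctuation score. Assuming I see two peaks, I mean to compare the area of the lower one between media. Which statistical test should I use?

Settle what you are counting before choosing a test. In these traps, cells move back and forth between vigorous and weak motion. The lower peak could grow because more cells stay slow or because ordinary swimmers spend longer being quiet, and only the first matches your parameter. Agreement among four cultures will not distinguish them.

Collect phase-contrast films of 3–5 minutes at 50 frames per second, matching duration and flow between media, and add some longer films. Also film dead cells and MG1655 treated with 20 μM CCCP. Expect whole-film scores around 2 for these controls, 4 for the lower peak and 12 for the upper. The controls overlap the lower peak, so apply no nonmotile cutoff at the outset.

Extract mean trap intensity and remove entry and exit. In a sliding 5-second window, calculate M(t) = SD(window)/SD(empty trap), where SD is standard deviation.

Then do the most important thing, which is to view M(t) for lower-peak cells in both media. If many reach the upper level, peak area overstates your parameter. If they stay down even in the longer films, use your original scores and compare those cells with the controls.

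For cells that switch, I would try this classification first, although it has not been shown to be more accurate. Combine all windowed values, weighting cells equally, fit two Gaussians, and take the crossing of their weighted densities as the threshold. Let q be the fraction of a cell's windows below it. Begin by calling q > 0.9 persistently slow, q < 0.1 persistently fast, and the rest switching.

Repeat with other windows, cutoffs and durations. For confidence intervals on differences between media, resample cultures and then cells, as overlapping windows are not independent observations.

Report mean q and the persistently slow fraction separately, with the duration. Give the model only the persistently slow fraction, and enter it as an upper bound if it is still dropping in your longest films.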